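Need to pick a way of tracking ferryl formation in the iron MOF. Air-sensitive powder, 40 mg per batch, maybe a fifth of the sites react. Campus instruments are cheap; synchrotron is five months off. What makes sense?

Use Mössbauer, since it can identify and quantify a 20% minority species.

1. Seal roughly 20 to 40 mg in the glovebox, depending on iron content, and measure before and after oxidation at 80 K or below. Allow a day or two each, enriching with iron-57 if iron is dilute.
2. Look for a new doublet with an isomer shift around 0 to 0.3 mm/s. Applied-field measurements help resolve ferric overlap.
3. For routine tracking, use sealed-cell infrared on a few milligrams. Look around 800 to 850 cm⁻¹ for a band that drops about 35 cm⁻¹ with oxygen-18. Try low-power Raman if framework bands interfere.

If campus lacks Mössbauer, ship samples cold to a collaborator. I wouldn't wait for XAS, which averages over all the iron.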